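An enzymologist would naturally assume that replacing one of three cysteines holding an iron-sulfur cluster kills the enzyme. Yet once the cluster is chemically rebuilt, over half the activity can remain, probably because excess iron and sulfur fill the weakened site.

A mouse geneticist might equally trust one remaining genetic stop signal to keep a cell-killing switch off. Yet weeks of triggering treatment can scar the liver, possibly because the stop leaks. Both mistake an obstacle for a complete block.

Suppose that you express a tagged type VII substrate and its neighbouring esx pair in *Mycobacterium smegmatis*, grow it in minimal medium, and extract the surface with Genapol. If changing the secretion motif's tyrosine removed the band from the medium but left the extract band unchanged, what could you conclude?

| Trusted obstacle | What persists | Tempting error |
|---|---|---|
| Cysteine replacement | Catalysis | The cysteine is dispensable |
| One stop signal | Injury | Removing target cells helps little |
| Motif substitution | Extract band | The band is all background |

You couldn't yet dismiss surface export. In *M. marinum*, a motif mutation can stop release without reducing extractability, for unknown reasons, whereas deleting the esx pair can remove both signals. In *M. smegmatis* this is only a suspicion, so test it. Delete both plasmid esx genes, preserving substrate expression, and blot cells, medium, extract and extracted pellet. Substrate confined to cells and pellet would support export of the original protein. If the extract band persists, test a mutant of the responsible secretion system.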